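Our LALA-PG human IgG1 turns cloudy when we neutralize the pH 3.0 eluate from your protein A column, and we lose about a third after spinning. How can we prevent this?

Most likely the antibody partly unfolds at pH 3.0 and aggregates on neutralization. Try eluting with 50 mM sodium acetate at pH 3.5 to 3.6, since LALA-PG binds protein A normally and usually comes off there. Collect into tubes already containing enough 1 M Tris, pH 8.0, to reach pH 5.5, and mix promptly. Work out that volume on buffer alone.

The next possibility is poor solubility near the isoelectric point, especially if you overshoot the pH in a concentrated, low-salt fraction. Stopping at pH 5.5 helps here too, as does diluting the peak below 5 mg/mL. Host cell proteins and DNA also precipitate on neutralization, though they rarely explain losing a third. A wash with 0.5 to 1 M NaCl before elution reduces them.

To distinguish these, split fresh pH 3.0 eluate and bring aliquots to pH 5.5 or 7.5, either immediately or after 30 minutes, then spin and measure A280. Losses that grow with time indicate acid damage, while cloudiness at 7.5 that clears with 150 mM NaCl indicates poor solubility. A gel of the pellet will show whether it is mostly antibody.

If losses persist, elute with 0.5 M arginine at about pH 3.8. Exchange into 20 mM histidine, pH 5.5 to 6.0, and check by SEC, because spinning leaves soluble aggregates behind.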